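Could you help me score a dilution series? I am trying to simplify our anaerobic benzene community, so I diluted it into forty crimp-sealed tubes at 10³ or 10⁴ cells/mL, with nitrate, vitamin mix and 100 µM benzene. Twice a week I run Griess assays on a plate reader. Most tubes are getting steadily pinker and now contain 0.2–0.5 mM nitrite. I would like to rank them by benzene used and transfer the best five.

Hold off on transferring, because even your pinkest tubes have probably used little or no benzene. At these dilutions, nondegraders can produce that much nitrite before degraders become active. Ranking by colour could select the organisms best at using your medium additives.

First, measure headspace benzene by gas chromatography in every tube, against uninoculated tubes sampled equally often. Base your ranking on that loss, and keep inactive tubes for several more weeks.

Second, prepare matching dilutions without benzene and without vitamins. Similar colour without benzene indicates other donors. Vitamins are plausible candidates, though unproven.

Third, add a nitrate assay. Look for the point where nitrite gained falls behind nitrate lost, and check whether benzene starts disappearing there. A tube whose colour development is slowing may be the one you want. Do not divide its nitrite by 10 or 15, even after blank subtraction, as that can understate consumption severalfold.

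Finally, transfer tubes with confirmed loss, and track candidate degraders using total counts multiplied by copy-number-corrected 16S fractions.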